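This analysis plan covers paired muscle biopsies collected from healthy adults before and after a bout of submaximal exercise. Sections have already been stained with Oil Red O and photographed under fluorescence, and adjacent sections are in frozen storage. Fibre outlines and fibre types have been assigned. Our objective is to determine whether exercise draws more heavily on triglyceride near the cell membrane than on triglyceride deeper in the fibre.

Regional conclusions will rest on the stored sections, stained with BODIPY 493/503 and imaged within a day. Oil Red O skews signal towards the membrane and can conceal deeper depletion, however consistent the results appear. We will calculate 100 × stained area / region area at uniform thresholds for the core and for 2 µm and 5 µm peripheral bands, then test the region-by-time interaction. Because validation of either dye is limited, disagreements will be checked by electron microscopy where feasible. Without confirmation, we will report staining changes only and make no claim of preferential peripheral use.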